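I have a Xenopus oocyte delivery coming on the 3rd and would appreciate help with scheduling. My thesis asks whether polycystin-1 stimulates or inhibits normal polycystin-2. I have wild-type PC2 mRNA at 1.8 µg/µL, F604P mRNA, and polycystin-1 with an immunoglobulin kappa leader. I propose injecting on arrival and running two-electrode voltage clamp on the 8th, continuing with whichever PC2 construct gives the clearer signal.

Record on the 10th, a full seven days after injection. On the 8th, wild type will still look silent, so your rule would select F604P and lead you to call polycystin-1 inhibitory. It does reduce that mutant's inward current, but it roughly doubles wild-type current. The mutation is the likely reason, although the two forms are also used at different doses.

On the 3rd, inject 50 nL of your wild-type stock to deliver 90 ng. Keep that dose in the polycystin-1 group. For both conditions, give some cells an equal amount of D643K mRNA, a dominant negative that suppresses PC2 while sparing background. Inject water controls and spares, then shake continuously.

On the 10th, bathe the cells in buffered 100 mM NaCl without added calcium and hold at −50 mV. Step from −100 to +100 mV in 20 mV increments, measuring at the end of each 400 ms step. Base your thesis comparison on wild-type current that stands above the water controls and falls with D643K.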